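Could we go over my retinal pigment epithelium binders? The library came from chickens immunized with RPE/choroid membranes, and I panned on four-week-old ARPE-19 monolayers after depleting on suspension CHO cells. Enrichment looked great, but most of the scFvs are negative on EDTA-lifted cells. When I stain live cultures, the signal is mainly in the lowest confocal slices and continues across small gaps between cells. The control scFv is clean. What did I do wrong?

You most likely selected binders to extracellular matrix. Four-week ARPE-19 cultures deposit plenty of it, RPE/choroid preparations carry basement membrane, and suspension CHO cells offer almost none for depletion. That explains basal staining across gaps, and the loss of signal when EDTA leaves the matrix behind. Matrix binding is specific, so good enrichment and a clean control scFv wouldn't warn you.

To confirm, strip a monolayer with 20 mM ammonium hydroxide and 0.5% Triton X-100 for about five minutes, wash gently, and stain what remains. Include a cell-free well with the same coating and serum-containing medium. Signal only on the stripped culture means deposited matrix, while signal in both points to adsorbed serum protein, coating or plastic.

For surface binders, return to the original library or round one output. In every round, including the first, deplete twice for an hour on stripped ARPE-19 matrix and medium-treated wells. Collagen alone lacks most matrix antigens. Then pan on EDTA-lifted ARPE-19 in suspension at 4 °C, changing tubes during washes. Track recovery (output divided by input) on cells and matrix separately. Stop when cell recovery clearly exceeds both matrix recovery and that of a control clone, usually after two or three rounds, and screen by flow. If mature cells lift poorly, or you want apical targets, pan on intact Transwell monolayers after the same depletion.

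Before repanning, sequence the minority that did stain lifted cells, since you may already have what you need. Check them on primary RPE or tissue, because ARPE-19 is an imperfect model. Keep the best matrix binders too if targeting Bruch's membrane could be useful.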